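A label that can survive without its carrier will go on announcing that carrier after it has gone, or in places it never reached.

Medical imagers encounter this when they load cells with a radioactive metal and follow them by PET. Cells that die release the metal into the circulation, and bone takes it up. The scan then credits the skeleton with more cells than it holds.

Plant scientists encounter it with mCherry directed to the endoplasmic reticulum. A portion remains free, possibly because targeting is incomplete, and slips into surrounding root cells. Their faint glow looks like promoter activity, although the protein was made elsewhere.

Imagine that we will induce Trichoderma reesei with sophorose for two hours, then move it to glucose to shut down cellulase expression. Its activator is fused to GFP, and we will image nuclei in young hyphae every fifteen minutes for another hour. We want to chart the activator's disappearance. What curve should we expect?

The activator is the carrier this time, and protease-resistant GFP is the survivor. Unlike the metal or mCherry, freed GFP apparently stays put, as it seems to cross this fungus's nuclear envelope poorly. If the activator is degraded, expect brightness to lag behind its loss, with the cytoplasm still dark. More than half the glow can remain after an hour, inviting the unsupported conclusion that most of the factor does too. The size of the gap is unknown and depends on the fusion.

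To chart the activator itself, freeze biomass alongside each image and extract it cold with protease inhibitors. Run an anti-GFP Western blot, about 20 µg per lane, spanning the full-length fusion and free GFP at 27 kDa. If the full-length share of the signal falls, draw the curve from that band, normalized for loading, and use nuclear fractions for nuclear amounts.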